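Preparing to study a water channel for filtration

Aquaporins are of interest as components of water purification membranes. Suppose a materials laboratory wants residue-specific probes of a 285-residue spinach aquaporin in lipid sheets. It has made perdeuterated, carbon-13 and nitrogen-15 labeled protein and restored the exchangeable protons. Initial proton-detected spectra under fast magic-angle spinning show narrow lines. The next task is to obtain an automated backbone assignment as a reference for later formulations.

A quick assignment from the six conventional 3D spectra could leave most of the channel blank and wrongly cast suspicion on the preparation. Even excellent samples of this size may yield only about one residue in four. The likely cause is ambiguity: carbons are sorted by amide position, many amides overlap, and similar carbon shifts fit several neighbors.

The remedy is to reserve time for one complete extra pair before acquisition begins. Measure (H)CANH and gauge the longer experiments with short trials. Where signal permits, supplement the six with 4D (H)COCANH and (H)(CO)CACONH, which match residues by jointly observed CO and CA shifts. Alternatively, use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to identify the nitrogens on either side of each amide. Analyze all eight together in FLYA.

Either choice may about double automated coverage, with diminishing returns thereafter. This estimate is not well established and may differ for helical proteins, so repeat the calculation with subsets of the peak lists. When coverage stops rising, verify the stretches and extend them manually. Buried amides that remain deuterated cannot be recovered by adding dimensions.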